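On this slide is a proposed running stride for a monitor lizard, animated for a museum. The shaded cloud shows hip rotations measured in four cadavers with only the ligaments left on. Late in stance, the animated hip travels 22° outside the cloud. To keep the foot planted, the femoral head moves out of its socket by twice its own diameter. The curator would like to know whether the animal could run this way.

Now, when should you hesitate to say no? Hesitate when your whole case is a modest angle beyond a few dissected joints, because individuals vary and living animals can go farther than we push their cadavers. But look at that femoral head. It has left the socket entirely. Testing more lizards might enlarge our cloud, yet it would never make a dislocated hip part of normal running. So the straightforward answer stands. We reject this stride and ask the animator to redo it with the joint seated.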